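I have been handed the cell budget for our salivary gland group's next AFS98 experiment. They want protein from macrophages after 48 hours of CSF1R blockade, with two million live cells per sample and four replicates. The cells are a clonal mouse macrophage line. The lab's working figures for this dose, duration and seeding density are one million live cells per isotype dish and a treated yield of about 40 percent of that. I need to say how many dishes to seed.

My first thought is to multiply the control yield by 0.4 and divide the requirement by the result. Is there any reason that one overall fraction would fail me?

It could if I were sorting two subsets from the glands of treated mice. There, the total mostly follows the abundant CD11c+ cells, which are markedly depleted, and it hides what happens to the rarer CD206+ cells. Labs get mixed results for those, so I would have to budget for losing both and check each in a pilot.

Here I have one clonal line, and every live cell goes into the same lysate. There is no minority population with its own quota to fill. The overall count measures exactly what I need to collect, so I can use it as it stands.

First, I set the target. Two million cells with a safety factor of 1.5 makes three million per sample.

Second, I work out the treated yield. One million multiplied by 0.4 is 400,000 live cells per dish.

Third, I divide and round up. Three million divided by 400,000 is 7.5, so each treated sample takes eight dishes. Each isotype sample takes three.

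Fourth, I total the job. Eleven dishes per replicate over four replicates makes 44 dishes. I will set up the replicates on separate days, with both conditions side by side each time.

Fifth, I keep the seeding density, medium, antibody concentration and timing the same as those behind the working figures. At harvest, I will wash away dead cells, pool the dishes within each condition, count live cells and lyse two million per sample.

I will tell the group to plan for 44 dishes, with enough AFS98 for 32 and enough isotype for 12.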